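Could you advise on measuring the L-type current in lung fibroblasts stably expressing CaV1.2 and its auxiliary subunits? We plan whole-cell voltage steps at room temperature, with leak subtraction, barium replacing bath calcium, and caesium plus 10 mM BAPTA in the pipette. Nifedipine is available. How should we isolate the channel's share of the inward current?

You'll be taking a difference with and without a blocker, so ask whether a second drug action could enter that difference. Valinomycin, for example, can inhibit the very enzyme it is supposed to accelerate by removing a membrane voltage, and the measured rate blends both effects.

In lung fibroblasts, nifedipine can raise cytosolic calcium, shifting an imaging baseline or spending stores that an agonist needs. For that to mislead, calcium must be free to change and feed the measurement. Your BAPTA holds it down, and you are measuring voltage-evoked barium current, with no reliance on store release.

Use ordinary subtraction. Record stable control currents, apply a saturating concentration of nifedipine from a light-protected reservoir, and repeat the same steps once block is steady. Subtract the remaining current from the control and divide by cell capacitance.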